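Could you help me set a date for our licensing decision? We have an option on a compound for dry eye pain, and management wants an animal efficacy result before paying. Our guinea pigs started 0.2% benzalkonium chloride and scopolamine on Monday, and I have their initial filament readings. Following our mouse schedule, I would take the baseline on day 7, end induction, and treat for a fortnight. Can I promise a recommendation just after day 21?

Promise it after day 35. Expect numb, sometimes ulcerated corneas around day 10, then hypersensitivity by day 21 with induction still running. Your schedule would entangle drug effects with injury and withdrawal.

Keep giving both agents throughout, with veterinary oversight and humane endpoints. Take your baseline on day 21, randomizing once swelling and ulcers have largely cleared, dryness persists and sensitivity exceeds that of saline controls. Treat on days 22–35. Count the compound as effective only if thresholds approach normal, relative to concurrent vehicle animals, without worsening corneas. This timing comes from one laboratory, so allow slack for retesting.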